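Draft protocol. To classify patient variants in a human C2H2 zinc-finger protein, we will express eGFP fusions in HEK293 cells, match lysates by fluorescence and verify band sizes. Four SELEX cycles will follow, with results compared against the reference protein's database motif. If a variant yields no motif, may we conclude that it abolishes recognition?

Comments. The controls show that protein exists, but the conclusion assumes a preparation fit to work. Signs of presence can outlast function: stored algae can keep a healthy fluorescence ratio without measurable photosynthetic electron transport.

Here, bright lysate might fail even with the reference sequence, making a harmless variant look damaging. Human lysate gives motifs for only about one such protein in six. Wheat germ extract, for unknown reasons, does so for about half.

1. Make reference and variants in SP6 wheat germ reactions, allowing 5 µL per selection per cycle.
2. Select them together, in replicate.
3. Use fluorescence and blots only to detect failed expression.
4. Interpret a blank only if the reference yields its motif, and confirm the loss by an independent binding assay.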